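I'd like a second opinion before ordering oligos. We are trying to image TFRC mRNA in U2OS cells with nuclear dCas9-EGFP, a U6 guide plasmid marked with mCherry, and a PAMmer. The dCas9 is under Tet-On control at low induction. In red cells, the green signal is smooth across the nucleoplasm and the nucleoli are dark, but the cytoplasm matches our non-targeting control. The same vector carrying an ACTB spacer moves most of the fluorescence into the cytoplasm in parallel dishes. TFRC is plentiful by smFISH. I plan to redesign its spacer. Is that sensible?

Redesigning the spacer is the standard response, and its weakness is that it cannot rescue cells that have far more dCas9 than guide. That happens especially with CMV-driven protein and one U6 cassette, and it usually shows as bright nucleoli. Extra cassettes would come first in that case. Your transfected cells have dark nucleoli, though, and the same vector supports ACTB labeling at your low dCas9 level. Guide supply looks adequate, so place the order.

1. Check the present spacer and PAMmer against the transcript your cells express, especially for orientation and PAM-proximal mismatches.
2. Pick a few new sites, design a PAMmer for each, and clone the spacers into your existing vector.
3. Hold doxycycline constant, include the ACTB and non-targeting controls, and image about 24 hours after transfection.
4. Score the background-corrected cytoplasmic-to-nuclear ratio in roughly 100 red cells per condition.
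5. Take the best candidate forward if it beats the negative control, overlaps with TFRC smFISH, and leaves the amounts of TFRC message and protein unaltered.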